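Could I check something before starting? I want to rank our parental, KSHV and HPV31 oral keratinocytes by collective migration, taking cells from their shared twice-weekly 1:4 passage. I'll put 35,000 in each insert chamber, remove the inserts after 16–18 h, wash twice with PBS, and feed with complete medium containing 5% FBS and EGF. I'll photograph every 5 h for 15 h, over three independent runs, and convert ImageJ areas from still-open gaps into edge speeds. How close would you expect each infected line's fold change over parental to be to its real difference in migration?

The inserts leave a defined gap without scraping, and 35,000 cells per standard chamber should give a confluent sheet overnight. Using only still-open gaps means that a fast line won't have its speed capped by closure.

With serum and EGF present, I do wonder about division contributing. But a 1:4 split twice a week means two doublings in about 84 hours, or roughly 42 hours each. That gives only about 28% more cells over 15 hours, and probably fewer in a confluent sheet. More importantly, all three lines keep to the same schedule, so their growth rates should be similar. Even doubling times of 36 and 48 hours would separate cell numbers by only about 7%, and much of that growth would occur well behind the edge.

I'd therefore expect each fold change to be close to the real difference in collective migration, with any growth bias probably smaller than your variation between runs. Go ahead and rank them, treating lines within that variation as tied.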